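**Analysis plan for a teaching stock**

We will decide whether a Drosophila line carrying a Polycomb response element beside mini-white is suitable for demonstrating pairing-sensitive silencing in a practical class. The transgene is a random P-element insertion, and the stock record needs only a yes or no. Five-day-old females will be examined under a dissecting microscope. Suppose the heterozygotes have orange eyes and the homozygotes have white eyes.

Compare the two genotypes side by side and confirm that the homozygotes are the paler flies. White eyes with two copies and orange eyes with one are qualitative evidence of pairing-sensitive silencing, which is all this record requires.

The reporter's baseline matters when homozygotes are as dark as heterozygotes or darker, or when the strength of silencing is to be scored. At some landing sites, an empty split mini-white yields several times to roughly ten times more pigment in homozygotes, so even a doubling can conceal repression. Scoring then uses the test line's heterozygote/homozygote ratio divided by that of an empty reporter at the same site.

Here, the second copy takes the eye from pigmented to white. A baseline that makes homozygotes darker cannot explain that change, whatever its size. The ordinary visual reading therefore holds, and the call needs neither extracts nor a new control line.

We will photograph both genotypes under the same lighting, note their age and sex, enter "yes" without a numerical score, and use the stock in class.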